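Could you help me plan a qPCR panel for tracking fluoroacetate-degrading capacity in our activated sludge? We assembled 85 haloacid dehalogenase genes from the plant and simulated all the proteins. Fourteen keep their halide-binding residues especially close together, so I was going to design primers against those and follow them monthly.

Revisit the targets before designing primers, or you may spend months counting the wrong genes. Close spacing in simulations does not identify defluorinators, and switching to clade-specific primers won't fix that. Substrate preference partly resides elsewhere in the protein, particularly its C-terminal end.

Gather homologs known to succeed or fail on fluoroacetate, align them with yours without trimming, and train a random forest on the labeled sequences. Check its predictions on excluded clusters, then score your 85. Its track record is short, so express varied top candidates and build primers for those that actually release fluoride.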